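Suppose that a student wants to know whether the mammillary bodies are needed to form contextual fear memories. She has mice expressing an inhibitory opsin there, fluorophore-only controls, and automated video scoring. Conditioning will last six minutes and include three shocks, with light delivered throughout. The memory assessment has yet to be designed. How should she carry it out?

Begin by noting that the intervention is part of the learning episode. Besides blocking storage, anything that alters neural activity at that time might become a condition for getting the memory back. A test that omits it gives the same low score in either case.

For this student, that condition would be mammillary silencing. Simply returning the mice to the chamber with the laser off could lead her to call the region essential for forming a memory that in fact exists.

Hippocampal somatostatin cells illustrate the risk. Silencing them during shocks can leave fear that emerges on renewed silencing, even in a novel context, probably because disinhibited cells were recruited. Repeated mammillary silencing can restore freezing in the training context. Results vary by laboratory and manipulation, so she must check both places.

About 24 hours after training, she should record two minutes off, three on and two off in each context, without shocks and in counterbalanced order, keeping the original fibers, wavelength and power. A laser-off test in the training context then measures natural recall. She should compare the light-evoked change with that in fluorophore controls and in opsin mice shocked without light, and take a reversible, pairing-dependent rise in either context as evidence that an association was stored.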